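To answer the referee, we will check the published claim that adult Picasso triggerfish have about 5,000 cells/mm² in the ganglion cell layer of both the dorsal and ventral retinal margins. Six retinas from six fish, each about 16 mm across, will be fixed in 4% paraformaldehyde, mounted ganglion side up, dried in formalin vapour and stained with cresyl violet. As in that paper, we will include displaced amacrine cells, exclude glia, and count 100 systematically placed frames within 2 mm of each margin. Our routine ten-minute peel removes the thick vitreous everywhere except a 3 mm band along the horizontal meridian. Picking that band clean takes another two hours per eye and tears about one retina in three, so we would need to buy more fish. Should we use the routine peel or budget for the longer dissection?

Leftover vitreous matters because stain has to pass through it to reach the ganglion cell layer. Cells beneath it can stain faintly or be hidden by a coloured film, which would lower the count. The question is whether any cell you intend to count lies under it.

On a retina 16 mm across, the dorsal and ventral margins are about 8 mm from the horizontal meridian, so your frames lie about 6 to 8 mm from it. The band extends only 1.5 mm to either side, leaving roughly 4.5 mm of cleared retina before the nearest frame. It reaches the edge at the nasal and temporal margins, which you are not sampling.

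Could it act at a distance? With the ganglion side up, a marginal cell meets formalin vapour and cresyl violet directly from above, so nothing needs to travel through the band to reach it. The band may dry more slowly and distort the tissue beneath it, but I see little reason for that to change cell spacing several millimetres away in a fixed retina stuck to a slide. General shrinkage can affect density, but the longer dissection would not prevent it. Telling neurons from glia likewise depends on the staining within each frame, where both methods leave a clean surface.

The band could well obscure a dense horizontal streak, which would matter for a peak density, a whole-retina total or a full map. The claim you are checking needs none of those, and your counting rules and sampling zones already match it.

Picking the band clean would therefore add at least twelve hours and tear about two of your six retinas, possibly through the very margins you need, to expose cells that you will not count. Use the routine peel and keep to six fish. I am confident that it is adequate for the referee's question.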